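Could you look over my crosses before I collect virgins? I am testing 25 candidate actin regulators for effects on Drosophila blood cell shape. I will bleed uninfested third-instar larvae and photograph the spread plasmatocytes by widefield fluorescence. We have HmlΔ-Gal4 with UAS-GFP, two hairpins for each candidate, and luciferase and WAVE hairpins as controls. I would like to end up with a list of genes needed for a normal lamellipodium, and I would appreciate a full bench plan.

Your stocks suit this experiment. The choice would need rethinking for lamellocytes, the large cells induced by wasp attack. HmlΔ-Gal4 is off in those cells, and they keep their shape without WAVE, so that work calls for Tep4-Gal4 and a control such as frl RNAi. You are scoring plasmatocytes from uninfested animals. They express your driver and need WAVE to build lamellipodia, so proceed as planned.

1. Cross HmlΔ-Gal4, UAS-GFP females to each hairpin line and rear the offspring at 25°C at similar densities. Include the luciferase and WAVE crosses in every batch.
2. Coat coverslips with 0.5 mg/ml concanavalin A. Rinse larvae of matched age, bleed them into medium on the glass, and allow one hour for spreading.
3. Fix the cells, stain with phalloidin and a nuclear dye, and photograph all genotypes with the same settings.
4. With the genotypes hidden, outline isolated GFP-positive plasmatocytes. Record area and calculate circularity as 4π × area / perimeter². A circle scores 1, and spiky cells score much lower.
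5. Examine the controls first. Luciferase cells should have broad, smooth lamellipodia, whereas WAVE-depleted cells should be spiky. If they look alike, check the stocks and spreading conditions before scoring candidates.
6. Compare each hairpin with the luciferase control from its own batch, using independent crosses as replicates. Call a hit when both hairpins produce the same defect.
7. Where an antibody exists, stain for the target to confirm its loss. This matters most for genes that you intend to report as having no effect, since a weak hairpin also leaves cells looking normal.

You do not need to order another driver or positive control.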